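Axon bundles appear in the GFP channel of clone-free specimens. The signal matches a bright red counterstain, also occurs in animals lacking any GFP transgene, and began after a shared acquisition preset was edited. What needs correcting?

The preset is almost certainly letting red counterstain bleed into the GFP channel. Restore sequential scanning, with the red excitation laser off during GFP collection, and set the GFP emission window to about 500 to 540 nm. Also check whether the 488 nm power or gain was raised.

To confirm, image a counterstained specimen lacking GFP and switch off the red laser. If the bundles vanish, sequential scanning will fix it. If they remain, the 488 nm line is exciting the dye, so narrow the window further or, failing that, dilute the counterstain or move it to far red.

Check that a real clone still shows well, save the preset under your own name, and recheck anything scored since the edit.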